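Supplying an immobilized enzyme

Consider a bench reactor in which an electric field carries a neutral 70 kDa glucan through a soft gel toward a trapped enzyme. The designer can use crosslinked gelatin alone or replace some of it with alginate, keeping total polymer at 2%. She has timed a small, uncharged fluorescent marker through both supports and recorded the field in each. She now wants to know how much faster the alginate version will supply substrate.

A ratio taken from the small marker could misjudge substrate delivery severalfold. Even dilute gelatin can halve a large tracer's mobility relative to a small one's, while an anionic additive can make the larger one faster. Evidence is sparse and inconsistent, so check alginate yourself. Run neutral 3, 10 and 70 kDa dextrans through both supports in reactor buffer, in triplicate. Subtract field-off from field-on speed and divide by the field. Compare these mobilities size by size, and design around the 70 kDa ratio.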